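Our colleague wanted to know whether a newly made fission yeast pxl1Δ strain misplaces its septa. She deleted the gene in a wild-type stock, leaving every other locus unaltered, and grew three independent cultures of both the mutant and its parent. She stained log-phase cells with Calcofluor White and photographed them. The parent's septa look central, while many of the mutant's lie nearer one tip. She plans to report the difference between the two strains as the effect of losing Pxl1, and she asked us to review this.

Her comparison is sound. A two-strain comparison can mislead when both strains carry a fusion protein that changes the mutant's behavior. GFP-Bgs1, for example, partly suppresses the ring sliding and septation defects of pxl1Δ, so a modest phenotype in that background probably understates what Pxl1 does. Her strains differ from wild type only by the deletion. Bgs1 is untagged, and the fluorescence comes from a wall stain added after growth. There is no tag effect to estimate, and she can proceed as planned.

1. She should code the image files so that she scores them without knowing the genotype, and include every cell that is fully visible and in focus.
2. For each cell with one septum, she should measure the length L and the distance d from the septum to the nearest tip. The percent offset is 100 × (L/2 − d)/L.
3. She should plot the offsets for each strain and calculate the fraction above 10% in each culture. She can expect roughly a third of mutant septa to pass that threshold, and almost none in the parent.
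4. She should count unseptated, singly septated and multiseptated cells separately, since position alone does not describe the septation defect.
5. She should subtract the parent's off-center fraction from the mutant's and give a confidence interval, treating the independent cultures as replicates.

That difference is the effect of the deletion on septum position under her growth conditions, and she can report it without adjustment. Her photographs show where septa ended up, so the result should be worded in terms of position, which is what she set out to measure. The two strains she has are enough to answer her question.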